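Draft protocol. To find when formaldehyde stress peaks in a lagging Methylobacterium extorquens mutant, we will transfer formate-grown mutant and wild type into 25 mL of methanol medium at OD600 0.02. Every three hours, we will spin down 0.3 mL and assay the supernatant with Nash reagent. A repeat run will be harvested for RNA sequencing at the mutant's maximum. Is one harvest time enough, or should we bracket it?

Comments. The schedule uses an external signal to time an internal event. Such signals depend on release, so they can trail the event, or rise when nothing unusual is happening inside.

Your Nash maximum could therefore come hours after the cells' own peak. Worse, there may be no excess to bracket, since a lagging mutant can release several times more formaldehyde than wild type with normal internal levels and viability. You would then attribute its transcriptome to a stress it never had. Establish the internal time course first:

1. Use 100 mL cultures at OD600 0.2, to supply enough cells during the lag.
2. Every two to three hours, plate both strains for viability and pellet 5 mL, removing all supernatant for Nash.
3. Bead-beat in a small, recorded buffer volume for five one-minute rounds, with two minutes on ice after each.
4. Assay cleared lysates with Purpald, multiply by resuspension volume, and divide by total cell volume.
5. If the mutant's internal peak exceeds wild type's, bracket that peak for RNA, using the same inoculum.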